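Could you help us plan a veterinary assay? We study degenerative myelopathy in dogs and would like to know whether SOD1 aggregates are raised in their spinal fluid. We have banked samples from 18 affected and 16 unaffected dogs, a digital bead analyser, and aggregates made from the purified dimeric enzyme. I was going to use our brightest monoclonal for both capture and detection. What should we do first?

First, compare two detectors on identically collected fluid from at least ten affected and ten unaffected dogs. Capture with an antibody that binds canine SOD1 in every conformation. Detect either with that same antibody or with one whose epitope is buried until SOD1 unfolds. Keep whichever separates the dogs and puts the unaffected ones near the blank, even if it is dimmer.

Healthy SOD1 dimers carry each epitope twice, so your proposed sandwich may count normal enzyme. Brightness on purified aggregates cannot reveal this. The reasoning comes from plasma p53 and is only a hypothesis for SOD1, which your comparison will test.

Once you have chosen, calibrate with silica nanoparticles bearing the pair's epitope peptides, and keep your aggregates as positive controls. Check that the difference persists after correction for total protein, and examine extreme samples for antibodies against your reagents. Finally, an unfolding-specific detector may also see monomers, so use the same pair for pull-down and super-resolution imaging, looking for clusters larger than denatured monomer gives.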